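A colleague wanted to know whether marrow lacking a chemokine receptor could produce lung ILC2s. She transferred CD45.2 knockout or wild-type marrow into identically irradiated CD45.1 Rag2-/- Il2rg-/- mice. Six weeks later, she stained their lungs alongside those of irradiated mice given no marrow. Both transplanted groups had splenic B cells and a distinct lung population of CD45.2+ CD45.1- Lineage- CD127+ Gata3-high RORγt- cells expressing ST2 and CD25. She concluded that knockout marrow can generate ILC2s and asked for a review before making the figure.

Her conclusion is sound, and she can make the figure as planned.

Origin becomes uncertain in these transfers when donor and host share a CD45 allele and no other label separates them. Rag2-/- Il2rg-/- lungs can retain immature Lineage- CD127+ cells, some Gata3-high, which may then be counted as graft output. The evidence is descriptive and not every lab sees them, so each colony needs its own check. Here, however, the hosts are CD45.1 and the counted cells are CD45.2+ CD45.1-. Her gate already excludes host cells.

She can finish the usual analysis with the files she has.

1. She should select live single cells and display CD45.1 against CD45.2. The mice given no marrow show where host cells fall, and also let her see whether her colony has the residual population.

2. Within the donor gate, she should show the Lineage- CD127+ Gata3-high RORγt- cells, followed by ST2 against CD25. The congenic allele establishes origin, while these last two markers support a mature ILC2 phenotype.

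3. She should apply the same gates to both donor groups, using the wild-type recipients as the positive reference.

4. She should report frequencies and absolute numbers for each mouse. The number recovered is the fraction of live single cells in the final gate multiplied by the total live cell count from that lung preparation.

5. She should include the donor splenic B cells as independent confirmation that both kinds of marrow engrafted.

There is no reason to genotype sorted cells, subtract a host background, or repeat the transfer to establish origin. The knockout marrow generated cells with a mature lung ILC2 phenotype. Whether it does so as efficiently as wild-type marrow is a separate question, which she can address by comparing counts between the groups with engraftment taken into account.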